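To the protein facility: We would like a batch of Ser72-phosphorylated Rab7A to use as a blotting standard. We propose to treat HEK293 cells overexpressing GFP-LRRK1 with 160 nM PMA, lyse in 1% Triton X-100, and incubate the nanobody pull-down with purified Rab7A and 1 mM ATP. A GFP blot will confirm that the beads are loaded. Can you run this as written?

We'd change one step first. Your quality check counts molecules, while the job depends on how well they work. Conditions that release an enzyme from cells can disturb its working form and leave it just as easy to capture and detect. In your case, a strong GFP band would clear the beads for use, yet they might make a poorly phosphorylated standard, and we would have spent your purified Rab7A on it.

The step is lysis. With 1% Triton, LRRK1 comes down in normal amounts but with little activity. Separation of an active multimer is one untested explanation. Both 0.3% CHAPS and 1% digitonin leave it closer to recombinant enzyme, although the data are too limited for us to promise a particular gain.

We suggest CHAPS, as it's cheaper, in 50 mM HEPES pH 7.4 with 150 mM NaCl, 270 mM sucrose and fresh inhibitors. For the cell lysates you'll later blot beside the standard, stay with Triton, which extracts about twice as much Rab7A. For making the standard, we'll exclude it from lysis and every wash.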